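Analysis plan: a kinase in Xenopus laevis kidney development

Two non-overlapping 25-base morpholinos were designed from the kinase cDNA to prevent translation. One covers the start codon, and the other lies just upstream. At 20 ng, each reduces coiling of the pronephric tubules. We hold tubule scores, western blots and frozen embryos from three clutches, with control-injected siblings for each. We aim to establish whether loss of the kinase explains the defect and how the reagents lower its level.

Neither a blot nor an intronless reporter can exclude altered splicing, so the mechanism will be assigned only after the endogenous RNA has been examined.

1. We will map both targets onto genomic sequence, using genomic PCR to fill gaps, and count consecutive matches on each side of any junction. A junction-spanning morpholino can cause intron retention with only about 12 bases paired. Because the evidence is slight and sets no minimum, shorter matches at junctions will also be tested. A target wholly within an internal exon will be flagged for skipping, even in the 5′ UTR or at the start codon.

2. The deciding assay will be RT-PCR on embryos given 20 ng. Primers will lie in the exons flanking each targeted junction, or on either side of a targeted internal exon. Long introns will receive an additional intronic primer. The expected retained length is the normal product plus the intron, and the skipped length is the normal product minus the exon. Partial inhibition should give normal and abnormal bands together.

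3. Genomic DNA and ordinary pre-mRNA mimic retention. A larger band must therefore persist after DNase, disappear without reverse transcriptase and exceed its level in control siblings. Abnormal products will be sequenced and inspected for premature stops or loss of the start codon.

4. Correctly spliced RNA will be quantified against a reference transcript and compared with controls. This will be our measure of splicing loss, since nonsense-mediated decay may leave only a faint abnormal band.

5. We will compare the two morpholinos' phenotypes and examine splicing of close paralogues, including the other homeologue.

A reagent that alters the kinase's splicing will be reported as a splice blocker that may also inhibit translation. Protein loss with normal amounts of correctly spliced RNA will support translational inhibition.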